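A transporter that keeps working despite an inhibitor is easily called insensitive. But a greasy inhibitor can be weak in short, saturated lipids and potent in a native-like mixture, possibly because it penetrates the first membrane badly.

In *Vibrio natriegens*, supplying a cell wall precursor fails to yield mutants that cannot make it, possibly because the cells cannot take it up. The mechanisms differ, but in both cases adding a substance is no proof of delivering it.

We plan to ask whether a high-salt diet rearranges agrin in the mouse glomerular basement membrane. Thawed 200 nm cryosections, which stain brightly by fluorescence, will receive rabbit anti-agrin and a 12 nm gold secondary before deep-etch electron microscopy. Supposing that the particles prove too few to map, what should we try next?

Trace the journey that each substance has to make.

- The inhibitor must enter lipid, or the transporter looks resistant.
- The precursor must cross the cell envelope, or the gene editing looks faulty.
- The gold must enter cross-linked matrix, or agrin looks scarce.

Fluorescence shows that the primary binds, so replacing it would discard a working antibody. Gold secondaries can label this matrix very sparsely even in thin sections, probably because of their bulk.

Lipids can be exchanged, but this matrix is our subject, so change the detection to three layers. Block in 2% IgG-free BSA and apply the primary overnight at 4°C. Add an unconjugated goat anti-rabbit bridge, starting with two to three hours at the fluorescent secondary's concentration. Follow with gold anti-goat at about 1:15 for two hours, washing between layers. Compare particles per length of membrane with two-layer, no-primary and no-bridge sections.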